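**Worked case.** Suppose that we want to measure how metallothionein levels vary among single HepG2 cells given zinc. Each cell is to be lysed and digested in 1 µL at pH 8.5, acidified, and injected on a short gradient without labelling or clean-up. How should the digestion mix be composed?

A workflow with no purification invites us to omit every protective treatment. Yet unprotected reactive groups can scatter a peptide among forms that go unrecognized, and the targets richest in those groups suffer most.

Metallothioneins are about one-third cysteine. A bare digest can lose cysteine peptides, probably to disulfides and oxidation, so responding cells could be scored as negative.

The economical answer is to reduce without alkylating, relying on the final acid to slow reoxidation. Prepare fresh 100 mM TEAB with 1 mM dithiothreitol (DTT), 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. Digest for two hours at 50 °C without evaporation, add 3 µL of 0.5% TFA, and keep cold. Search with unmodified cysteine.

Laboratories report uneven success with this approach, and these proteins may remain difficult. First run zinc-treated cells with and without DTT, with match-between-runs off, and proceed only if metallothionein peptides are reliably identified.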